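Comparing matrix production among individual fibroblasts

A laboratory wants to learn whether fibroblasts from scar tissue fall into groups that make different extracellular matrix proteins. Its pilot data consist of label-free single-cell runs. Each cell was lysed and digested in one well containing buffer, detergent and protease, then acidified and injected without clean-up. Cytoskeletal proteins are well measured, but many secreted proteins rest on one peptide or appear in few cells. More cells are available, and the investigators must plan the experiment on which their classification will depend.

The usual approach is to collect more cells with the same recipe, filter out sparse proteins and cluster the rest. Its flaw is that an unreduced digest loses cysteine peptides to disulfides and oxidation in every cell. Many secreted proteins are rich in disulfides, so the filter may discard the very proteins that define the groups.

The remedy is to reduce during digestion and omit only alkylation. Acid then preserves the free thiols until injection. The amounts below are starting points.

1. Make a fresh mix of 1 mM dithiothreitol (DTT), 100 mM TEAB at pH 8.5, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. The two enzymes together leave fewer missed cleavages, and low detergent limits buildup in the LC system.
2. Sort each cell into 1 µL, automating dispensing and incubation where possible.
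3. Digest for two hours at 50 °C, preventing evaporation.
4. Promptly add 3 µL of 0.5% TFA to reach about pH 2. Keep the plate cold and inject from the wells.
5. Search with unmodified cysteine. Fixed carbamidomethylation would conceal the recovered peptides.

Precursors may rise by roughly a fifth and proteins by somewhat under a tenth, but experience differs among laboratories. Before the main experiment, therefore, test 0, 0.5, 1 and 2 mM DTT on size-matched cells in one plate. Randomize injections and search without match-between-runs or multi-cell references, which can mask differences. Take the lowest concentration at which cysteine precursors plateau with no loss of identifications or rise in missed cleavages.

Before clustering, confirm that coverage of the matrix proteins has improved, and plot cysteine precursors against injection order. A decline suggests reoxidation, which could be mistaken for a cell subgroup, and calls for checking pH and waiting time. Stability in long storage is not established, and peptides that will return to neutral or basic pH need alkylation.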